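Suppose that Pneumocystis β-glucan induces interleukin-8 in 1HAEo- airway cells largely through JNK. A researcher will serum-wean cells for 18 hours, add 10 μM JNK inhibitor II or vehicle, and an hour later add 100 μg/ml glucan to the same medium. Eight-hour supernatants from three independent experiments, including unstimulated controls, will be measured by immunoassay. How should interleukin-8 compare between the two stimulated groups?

The immunoassay responds to IL-8 protein accumulated over eight hours, so I am looking at basal secretion plus whatever the glucan adds. If JNK played no part, a selective inhibitor would leave the two stimulated groups about equal.

I could get that same equality if the inhibitor failed to act in these cells. To hide a largely JNK-driven response, though, it would have to leave most JNK signalling intact. JNK inhibitor II, or SP600125, enters cells readily, and 10 μM is a usual working concentration. It has an hour to equilibrate, there is little serum protein to bind it, and it remains present during stimulation. Competition with cellular ATP may make inhibition incomplete, but outright failure is unlikely. A phospho-c-Jun blot would resolve an unexpected null result.

Could IL-8 fall for another reason? Substantial cell loss would lower it, but that is unlikely with nine hours at this dose, and the vehicle group accounts for the solvent. The compound also inhibits other kinases, which would limit a claim that a decrease proves JNK involvement. Here JNK dependence is assumed, so that does not change the prediction.

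I expect clearly less IL-8 with inhibitor plus glucan than with vehicle plus glucan. Much of the rise above the unstimulated controls should disappear, although some will probably remain because of incomplete inhibition and other pathways such as NF-κB.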